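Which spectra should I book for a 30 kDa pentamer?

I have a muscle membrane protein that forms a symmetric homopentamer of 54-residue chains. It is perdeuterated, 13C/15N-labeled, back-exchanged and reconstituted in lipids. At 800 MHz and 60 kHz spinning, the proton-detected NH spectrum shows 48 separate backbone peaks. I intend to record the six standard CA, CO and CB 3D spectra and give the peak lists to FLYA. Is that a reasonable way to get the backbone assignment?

In those six spectra, carbon shifts are known to belong together only because they share an amide peak. When a chain approaches 280 residues, many amides coincide and similar carbon shifts suggest several neighbors, so automation may assign only about a quarter of it despite sharp lines. For such a chain, you would book a 4D CO/CA pair or a 3D nitrogen-linking pair from the start.

Your 30 kDa, however, consists of five equivalent copies of 54 residues. Crowding depends on the number of distinct sites, and your 48 separate peaks account for most of the chain. Each set of carbons has its own amide label, so go ahead with the six spectra.

Record (H)CANH first and use short trials to judge how long the others need. In FLYA, set tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, and keep shifts that agree in at least eight of ten runs. Then check each assigned stretch against the spectra, since agreement between runs does not prove it correct.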